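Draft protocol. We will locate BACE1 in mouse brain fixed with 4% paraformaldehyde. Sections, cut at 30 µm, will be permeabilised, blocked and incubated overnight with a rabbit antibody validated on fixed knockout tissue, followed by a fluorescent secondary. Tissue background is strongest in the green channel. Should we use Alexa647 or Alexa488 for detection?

Comments. Choosing a label by its optics assumes that it leaves binding alone. That can fail when the label rivals its carrier in size and sits beside the binding surface. On one small BACE1 inhibitor, Alexa647 gives over a hundredfold less potency than Alexa488, and staining fails after fixation.

This protocol has no small ligand for the dye to become part of. An unlabelled primary recognises BACE1, and the dye rides on a second antibody more than a hundred times its mass. Background can decide the choice.

1. Apply the primary as drafted, and wash.
2. Add the Alexa647 secondary at its usual dilution.
3. Wash, mount and image in the far-red channel.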